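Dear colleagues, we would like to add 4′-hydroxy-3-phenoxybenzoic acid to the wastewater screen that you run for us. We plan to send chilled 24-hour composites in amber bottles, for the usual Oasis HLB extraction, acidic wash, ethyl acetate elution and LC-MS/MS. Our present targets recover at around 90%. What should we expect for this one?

Your figure belongs to other molecules, and binding steps discriminate, so the collected material can misrepresent what went in. Purifying a protein with an antibody, for example, can underrepresent forms that lack sugars, possibly because they fold differently. Our cartridge could similarly shortchange your metabolite and make the sewage look cleaner than it is.

With urine, this procedure recovers only about 10% of that phenolic acid, whereas Bond Elut Plexa gives full recovery. Polar neutrals can go the other way. We suspect the same in wastewater, but need to check. Please send a pooled sample, and we will run all your targets on both sorbents, with blanks and triplicate spikes before and after extraction. We will use those recoveries to choose the cartridge before agreeing spike levels.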